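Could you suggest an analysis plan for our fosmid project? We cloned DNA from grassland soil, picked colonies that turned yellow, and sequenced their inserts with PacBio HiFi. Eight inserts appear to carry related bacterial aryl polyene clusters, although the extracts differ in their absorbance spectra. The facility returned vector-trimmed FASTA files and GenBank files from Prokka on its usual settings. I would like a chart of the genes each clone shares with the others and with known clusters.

A default Prokka annotation leaves out coding sequences that overlap predicted RNAs, however accurate the reads are. Even an unconvincing tRNA on the opposite strand can cost you a whole enzyme, which might then seem to explain a shifted spectrum. antiSMASH accepts the supplied genes, and its gene finder does not run on records that already have them. The essential step is therefore to work from your FASTA files.

1. For each insert, run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir cloneA_out cloneA.fasta`. Prodigal will predict genes with no RNA overlap filter, and KnownClusterBlast will suggest characterised relatives.

2. Put those relatives' DNA through the same command where you can get it, since public records may lack genes for the same reason. Retain the names and functions their curators assigned.

3. Lay out the chart using protein similarity and the order of genes. Transfer the facility's locus tags by location and strand, and mark calls unique to either method.

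4. Challenge each blank with tblastn against the insert, and view the stretch where the gene belongs. Be wary of a gene-length stretch holding nothing but a tRNA. Ask the facility for the log of excluded coding sequences, or see whether Prokka with `--cdsrnaolap` brings the gene back.

5. Where predictions collide, favour an intact frame whose close homologues occupy the same slot. An antisense tRNA inside it with poorly paired stems is questionable. Better copies of that tRNA elsewhere in the genome would add to the doubt, but your inserts will rarely let you check this.

6. Label entries as present, present with an annotation conflict, disrupted, absent, or unresolved. Any position beyond the end of an insert is unresolved.

This failure is thinly documented and its rate is unknown, so let step 4 tell you whether your clones are affected. A restored frame proves neither that the enzyme works nor that the tRNA is false.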